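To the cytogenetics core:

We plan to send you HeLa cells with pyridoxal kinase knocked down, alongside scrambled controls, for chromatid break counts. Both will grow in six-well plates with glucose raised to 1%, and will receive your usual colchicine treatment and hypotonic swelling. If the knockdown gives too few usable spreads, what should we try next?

From the core:

Our routine was established on unperturbed cells, and your manipulation could change how they answer to it. When that happens, a procedure fails selectively in the experimental group, although everyone has handled the samples alike. Your knockdown might escape arrest, and you could blame poor growth or abandon a perfectly informative culture.

We suspect this because of Drosophila brains mutant for the same enzyme. With 1% glucose, some 40% of their mitotic cells still have spindles after colchicine, probably because their microtubules are stabilized. This is not established for HeLa cells, nor is it known whether more colchicine would overcome it.

First send us colchicine-treated coverslips of both lines for tubulin staining. Spindles or anaphases confined to the knockdown would point to failed arrest. In that event, pilot tyrosine at 1.7 mM throughout the glucose exposure in both lines, allowing for what your medium already contains. In fly brains this roughly halves resistance and does not detectably shift break counts, but include wells without the supplement to check yours. Save pyridoxal phosphate for a rescue control, since its improvement of arrest in flies comes with suppression of breakage.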